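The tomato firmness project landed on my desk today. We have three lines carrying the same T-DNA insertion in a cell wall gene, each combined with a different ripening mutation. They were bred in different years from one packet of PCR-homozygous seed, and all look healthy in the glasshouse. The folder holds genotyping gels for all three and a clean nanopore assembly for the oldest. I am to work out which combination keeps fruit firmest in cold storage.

What does that assembly cover? It covers one line. The packet could have held several structures that give the same bands, and each year's cross could have picked up a different one. Healthy glasshouse plants tell me little about what duplicated neighbouring genes might do in chilled fruit.

So I need long reads from the other two lines as well, and all three datasets must represent the generation we harvest. I will trace the founders, assemble each locus separately, and plot depth over several hundred kilobases on either side, divided by the genome-wide median. Ratios near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Split reads will give the ends and orientation.

If anything turns up, I will type individuals by breakpoint PCR and see whether firmness follows it. I will also chill fruit from individual parental plants and rebuild the best combination with an independent cell wall allele. The precedent is a single Arabidopsis locus, so only looking will tell me whether our lines differ.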